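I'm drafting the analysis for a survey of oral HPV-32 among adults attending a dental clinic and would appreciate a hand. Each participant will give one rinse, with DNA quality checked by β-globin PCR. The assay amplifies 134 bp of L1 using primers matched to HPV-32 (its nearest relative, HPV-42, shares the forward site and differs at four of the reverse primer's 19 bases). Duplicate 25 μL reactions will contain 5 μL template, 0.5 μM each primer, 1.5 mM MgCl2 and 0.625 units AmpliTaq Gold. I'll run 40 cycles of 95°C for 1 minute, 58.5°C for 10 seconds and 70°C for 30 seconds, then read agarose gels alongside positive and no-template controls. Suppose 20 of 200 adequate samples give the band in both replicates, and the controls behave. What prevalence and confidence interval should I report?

Before counting bands as HPV-32, let's see whether HPV-42 could produce them. Its shared forward site permits only linear copying, at most about 40 strands per template, whereas a visible band needs roughly ten billion molecules. The reverse primer must therefore work too. Four mismatches in 19 bases should lower its melting temperature by roughly 15 to 20°C, while 58.5°C is probably already near the limit for the perfect match. Any misprimed copy would amplify normally afterwards, so a very heavy HPV-42 load could occasionally break through, especially if the mismatches avoid the 3′ end. But we have brief annealing, modest magnesium and a hot-start enzyme, and oral HPV-42 is uncommon. It would take about seven false positives among our 20 to move the estimate below the sampling interval, which is unlikely.

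Next we can check whether anything runs short. Each primer supplies 12.5 pmol, enough for roughly 1 μg of product, against the few nanograms needed on a gel. Taq adds tens of bases per second, so 30 seconds comfortably covers 134 bp, and primers at 0.5 μM find matched sites within seconds. AmpliTaq Gold does need heat activation, normally about ten minutes at 95°C, so that hold belongs in the written protocol. Even without it, the one-minute denaturations activate the enzyme progressively, and our positive controls show that amplification works.

We can therefore report an oral HPV-32 DNA prevalence of 10.0% (20 of 200), with a Wilson 95% confidence interval of 6.6 to 14.9%. The denominator is participants with adequate samples, and positivity means a band in both replicates. State how any discordant pairs were handled, and describe the figure as detectable DNA in a single rinse among these clinic attendees.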